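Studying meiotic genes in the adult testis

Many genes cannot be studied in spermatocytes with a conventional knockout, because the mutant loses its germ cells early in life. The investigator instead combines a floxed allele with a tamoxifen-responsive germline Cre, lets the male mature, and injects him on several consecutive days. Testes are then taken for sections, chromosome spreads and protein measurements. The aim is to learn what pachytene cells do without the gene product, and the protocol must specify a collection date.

Germ cell loss in the conventional mutant warns that induced mutant cells may be short-lived. Although waiting weeks for divisions to dilute the protein seems prudent, turnover alone can deplete spermatocytes within days. If these cells die while deficient precursors stall, the protein-negative fraction peaks early and then declines as unrecombined cells predominate. Late samples understate both deletion and its effects.

The date is therefore chosen with a pilot. Mutants and tamoxifen-treated controls are sampled every second day from the final injection through day 8. Target cells are counted in stage-matched tubule sections, and protein staining is scored separately in zygotene and pachytene. Blots cannot substitute, since they confuse depletion with cell loss. For each day, calculate:

Usable yield = target cells per tubule × protein-negative fraction.

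Collect at the first point when a majority of target cells are negative and their number is still close to that in controls. No single interval is established for all genes. Where counts hold and depletion continues to improve, the pilot should be extended.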